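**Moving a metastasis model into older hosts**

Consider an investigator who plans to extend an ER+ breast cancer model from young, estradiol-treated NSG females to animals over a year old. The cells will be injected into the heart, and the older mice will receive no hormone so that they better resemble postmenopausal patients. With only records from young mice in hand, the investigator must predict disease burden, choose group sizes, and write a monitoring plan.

A forecast based on young mice can badly underestimate disease in the older ones. The FGFR1-amplified lines UCD65 and UCD12 metastasize to brain and body in aged NSG females without added estradiol. UCD65 does so even after ovariectomy, although estradiol drives its spread in young animals. Such growth should not be called estrogen-independent, since estrogen made outside the ovaries might sustain it.

Lines differ, and MCF7 colonizes the brain poorly or not at all at either age. The chosen line should therefore be piloted for three to four months, without estradiol, in aged and young ovariectomized hosts. Where aged mice show more growth, their rates guide the design. Where young mice match or exceed them, aging may be dispensable. Where neither develops disease, the cells need verifying in young supplemented mice.

Group size is first estimated as the required number of affected survivors divided by the product of survival, about 0.65, and incidence among survivors. Lacking a pilot, the investigator should prepare for systemic disease, image head and body separately, and include overall tumor burden among the humane endpoints.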